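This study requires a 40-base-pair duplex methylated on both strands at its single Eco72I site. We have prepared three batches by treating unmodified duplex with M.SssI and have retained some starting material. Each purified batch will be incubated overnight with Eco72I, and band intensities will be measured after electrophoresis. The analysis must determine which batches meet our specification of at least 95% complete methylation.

Product bands in these digests come from two sources: molecules that the methyltransferase missed altogether and molecules that it modified on one strand. With 1.8 units of Eco72I per pmol for 16 hours at 37 °C, the former are cut completely and the latter very roughly halfway, with either strand methylated. Fully methylated molecules are almost untouched. Scoring all intact DNA as complete would therefore overstate batch quality. Neither the methyl group's closeness to the cleaved bond nor a modest calculated enzyme excess makes that scoring safe.

1. We will anneal synthetic strands into unmethylated, top-methylated, bottom-methylated and fully methylated standards with the target's flanking bases.
2. Starting from the conditions above, we will establish a digest that consumes the unmethylated standard and spares the fully methylated one.
3. We will measure h, the fraction cut, for each hemimethylated standard on a 20% polyacrylamide gel containing 8 M urea. This gel scores nicked strands as cut, so any claim about double-strand cleavage will also require a native gel. The expected half rests on limited evidence and will not replace our measurement.
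4. We will digest each batch under identical conditions and calculate C as product signal divided by total signal. Approximately, C = N + hH, where N and H are the unmethylated and hemimethylated fractions.
5. We will report incomplete methylation as the interval from C to C/h, taking the lower h and capping the result at 100%.
6. We will confirm that MspJI cuts each batch and spares the unmethylated standard. This supports the presence of methylation without proving that both strands carry it.

A batch passes only if C/h is at most 5%. For h near 0.5, that permits about 2.5% cleavage, so the gel must be able to detect that little product. An interval spanning 5% will be reported as inconclusive. Any change of dose, time, substrate or enzyme will require a new calibration.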